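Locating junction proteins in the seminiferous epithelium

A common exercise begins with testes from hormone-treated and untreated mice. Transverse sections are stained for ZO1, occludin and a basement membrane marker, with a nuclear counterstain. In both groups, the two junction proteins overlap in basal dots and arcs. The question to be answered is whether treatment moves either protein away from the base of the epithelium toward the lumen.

Use the existing sections and compare the position of the staining directly. Choose round tubule profiles at matched stages, and image them with identical settings. Measure each protein's distance from the basement membrane, note any adluminal signal, and summarize several tubules for each mouse before comparing groups.

Such images become misleading when they are used to claim that the junctional network is intact. A slice reveals little about connections running along the tubule wall, and ZO1 and occludin may remain together basally after those connections have broken. Questions of continuity therefore call for confocal surface views of whole-mount tubules.

The present question concerns movement from base to lumen. That axis lies within the plane of a transverse section, so displacement along it is directly visible, and whole mounts are unnecessary.

If the measurements agree with the initial impression, report that both proteins remain near the basement membrane after treatment, with no detectable adluminal redistribution. This statement answers the question and stays within what the preparation shows.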